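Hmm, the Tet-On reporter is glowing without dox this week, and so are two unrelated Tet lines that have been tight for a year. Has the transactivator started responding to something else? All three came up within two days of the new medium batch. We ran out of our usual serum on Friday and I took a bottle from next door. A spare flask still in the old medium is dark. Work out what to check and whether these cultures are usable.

The borrowed serum almost certainly contains tetracyclines. Ordinary FBS can carry enough to induce Tet-On, and three unrelated lines lighting up together while the old-medium flask stays dark points to the medium. The transactivator is very likely doing its normal job.

1. I'll check the bottle's label and lot certificate for tetracycline testing, and ask next door whether they added anything to it. Meanwhile, I'll set that medium aside, protect the dark flask, and get our usual serum or a tetracycline-tested lot.
2. To confirm, I'll split some dark cells into old medium, the suspect batch, fresh base medium with borrowed serum, and the same base with trusted serum. A well with trusted serum and 1 µg/mL dox is the positive control. I'll read them at 24 and 48 hours.
3. If both conditions with borrowed serum glow, that settles it. If only the suspect batch does, dox probably got in during preparation, and I'll remake it. If fresh medium glows with either serum, I'll replace the base and shared supplements. Parental cells in the suspect medium will show whether any signal is just background fluorescence.
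4. To recover the cultures, I'll wash three times with PBS, replate in clean medium, and change it again a few hours later and the next day, since tetracyclines linger in cells and matrix. A stable fluorescent protein may take a week to fade, so qPCR at 48 hours is the quicker check that transcription has stopped.

The cultures should be usable once they return to baseline and induce normally again. The exception is any line expressing something toxic or irreversible, such as Cre, Cas9 with a guide, or a differentiation factor. I'll thaw those afresh, along with any that are still bright after a week or two.

Uninduced controls collected since Friday's switch aren't valid, so I'll repeat those experiments and flag anything frozen since then. From now on, each serum lot gets a 48-hour reporter test before use.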